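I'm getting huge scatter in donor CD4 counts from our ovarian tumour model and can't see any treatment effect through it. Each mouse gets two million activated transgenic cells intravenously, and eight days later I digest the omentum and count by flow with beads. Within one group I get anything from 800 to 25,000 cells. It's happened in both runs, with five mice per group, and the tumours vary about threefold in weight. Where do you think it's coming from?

My first suspect is variable recovery from the omentum, compounded by real differences in tumour burden. A threefold weight range is unlikely to explain thirtyfold scatter alone.

1. Dissection and digestion can lose cells unevenly, because lymphocytes cluster in milky spots and get trapped in fat. Take the whole omentum, weigh it, mince it and shake for 30 minutes at 37°C in 1 mg/mL collagenase IV with 0.1 mg/mL DNase I. Avoid dispase, which strips CD4.
2. Intravenous delivery may vary, since activated cells settle and clump. Filter them, remix before each mouse and record imperfect injections.
3. Expansion and recruitment may track tumour burden. Randomise by burden if you can image, and report cells per milligram alongside totals.
4. Counting can add noise. Vortex the beads, add them after the last wash and collect at least 1,000.

Check your existing files first by plotting donor counts against host CD45+ counts and tumour weight. If the donor-to-host ratio is tight but cells per milligram vary, suspect recovery or counting. If you gated on CD4 first, recount by congenic marker and then split by CD4. Activated donors can lack CD4 in tumours and be missed, though I wouldn't expect that alone to explain your spread. Next run, add a day 1 bleed and day 8 spleen. Mice that are low from the start probably received fewer cells.

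Analyse log counts with run as a blocking factor. If the scatter persists, use it to recalculate group size, because five mice will reveal only a very large effect.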